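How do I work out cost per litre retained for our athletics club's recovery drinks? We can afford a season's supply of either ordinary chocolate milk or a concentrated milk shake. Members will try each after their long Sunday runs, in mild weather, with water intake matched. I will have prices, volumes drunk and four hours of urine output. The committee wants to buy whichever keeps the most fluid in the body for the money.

Your urine figures will come from water that reaches the kidneys, while unabsorbed carbohydrate holds other water in the bowel. Flavoured milk is incompletely absorbed after long runs, and some runners get diarrhoea without any known lactose intolerance. Intake minus urine counts that loss as retained, making each litre look too cheap.

Throughout urine collection, record everyone's bowel movements, consistency and approximate mass, with zero for none. Compare the lower-urine drink's extra stool with its urine saving. If you can measure stool water, calculate cost per litre as serving price/(intake − urine − stool water), with volumes in litres.

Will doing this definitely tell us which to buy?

No. Approximate masses show whether stool could overturn the ranking, but may not settle it. Concentrated supplement gives less urine than ordinary chocolate milk, but evidence that it adds stool is thin, so your own records must decide.

If the extra stool is small beside the saving, use the urine ranking, quoting costs as minimums. If it rivals the saving and stool water is unmeasured, tell the committee that retention is unresolved and cannot justify paying more.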